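Dear colleague,

Seeing an enzyme work after one suspected anchor for its iron-sulfur cluster is replaced, you might decide that it was no anchor at all. But rebuilding the cluster with excess iron and sulfur probably refills a weakened site. Something damaged can perform surprisingly well once conditions turn generous. Now consider your plan.

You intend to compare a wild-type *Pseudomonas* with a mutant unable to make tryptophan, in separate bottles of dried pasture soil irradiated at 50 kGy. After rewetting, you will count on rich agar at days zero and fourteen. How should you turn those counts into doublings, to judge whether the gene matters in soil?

Your damaged enzyme is the soil community, and your generous conditions are water and dead biomass. Survivors could multiply in the mutant's bottles, hiding its defect and making the gene look dispensable. Since they increase with time, subtracting a day-zero blank won't help.

Please don't take 50 kGy as proof of sterility, for *Deinococcus* can withstand such doses in dried soil. Incubate and plate rewetted samples first. If they yield colonies, autoclave every bottle alike, starting with 20 minutes at 123°C for 50 g of moist soil, and retest. Carry uninoculated bottles through day fourteen. Then calculate log2(fN/N0), where N is the final total, f the fraction confirmed as your strain by PCR, and N0 its day-zero count, with both counts per gram of dry soil.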